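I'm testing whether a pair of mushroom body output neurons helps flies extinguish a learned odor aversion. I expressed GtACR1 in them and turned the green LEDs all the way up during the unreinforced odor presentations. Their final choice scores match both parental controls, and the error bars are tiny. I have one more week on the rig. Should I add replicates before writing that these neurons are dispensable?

Spend the week on dimmer light. A silencing phenotype can be present at low intensity and absent at maximum, and extra replicates at maximum cannot uncover it.

Run 1, 5, 20 and 100 percent, measuring irradiance and keeping timing fixed, with both parental controls at each level. Estimate experimental minus control scores with multiplicity-adjusted intervals, test the genotype-by-dose interaction, and repeat any hit in fresh flies. How often this happens is unknown, but reserve "dispensable" for negligible effects across the series with inhibition verified.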